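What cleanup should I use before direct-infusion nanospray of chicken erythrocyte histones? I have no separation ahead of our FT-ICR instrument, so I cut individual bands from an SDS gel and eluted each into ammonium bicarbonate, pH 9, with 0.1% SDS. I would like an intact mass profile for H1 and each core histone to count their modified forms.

Most people would precipitate with acetone, but from basic eluates that can cost you the H1 signal and inflate your count with +98 Da satellites. This happens in the tube, whatever the instrument, and colder or shorter incubations are no guarantee.

Instead, bring each eluate to 25% trichloroacetic acid with one-third volume of 100% (w/v) stock. Keep it on ice for 30 minutes and pellet it in a refrigerated centrifuge. Give the now acidic pellet two cold acetone washes, dry it thoroughly, and dissolve it for spraying. Evidence is slim, so verify H1 survival and clean peaks using purchased histones.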